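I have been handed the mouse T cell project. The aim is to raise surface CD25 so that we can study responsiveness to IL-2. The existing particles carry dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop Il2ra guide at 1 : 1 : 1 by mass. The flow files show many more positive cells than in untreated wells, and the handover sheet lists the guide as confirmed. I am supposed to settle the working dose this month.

I cannot call this guide confirmed, because surplus MS2-p65-HSF1 (MPH) can activate promoters untargeted. Even a fivefold cut could leave far too much, and diluting everything preserves the imbalance. I will start near 0.8 : 0.00625 : 1 by mass, dCas9-VP64 : MPH : guide. That ratio may not suit mouse cells, so I will package the RNAs separately, fix dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells, and vary MPH from 100 to 0.1 ng, plus zero. Each dose gets a scrambled MS2-loop partner. I want the least MPH that nearly maximises targeting minus scrambled percent positive, with scrambled staying near untreated.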